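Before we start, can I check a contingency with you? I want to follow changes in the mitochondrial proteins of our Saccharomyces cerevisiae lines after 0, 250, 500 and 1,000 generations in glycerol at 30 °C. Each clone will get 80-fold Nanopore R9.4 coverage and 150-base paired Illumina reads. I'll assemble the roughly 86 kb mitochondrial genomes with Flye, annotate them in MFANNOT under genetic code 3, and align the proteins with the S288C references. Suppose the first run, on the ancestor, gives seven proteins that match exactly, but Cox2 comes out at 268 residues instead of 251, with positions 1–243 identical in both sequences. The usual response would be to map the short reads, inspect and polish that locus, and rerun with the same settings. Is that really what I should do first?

The position of the divergence narrows the possibilities. Simple loss of the stop codon would preserve all 251 reference residues before adding more, and a different start would alter the amino terminus. Here the last eight residues are replaced by 25, which fits a frameshift near codon 244 followed by a later stop. A wrong genetic code is a poor explanation, since it would cause internal differences and would hardly leave seven other proteins exact.

Low coverage could produce a random consensus error, whereas very high coverage suppresses random errors but leaves systematic ones and can complicate assembly. At 80-fold, quite possibly more for mitochondrial DNA, additional Nanopore reads are unlikely to help. R9.4 tends to miscall homopolymer lengths, and yeast mitochondrial DNA is rich in A and T runs. One residual indel among eight genes is therefore unsurprising in an assembly that has not yet used the Illumina data.

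Polishing has its own limit, because short reads correct indels well in unique sequence but can introduce errors where they map ambiguously. That concern applies mainly to the repetitive intergenic regions. The suspect position lies within COX2, where 150-base paired reads can anchor in unique coding sequence.

The ancestor might instead carry a real variant, and growth on glycerol would not exclude a tolerated change to the tail. In that case, the short reads will support the assembly. A spurious exon boundary from MFANNOT, or a contig end interrupting the circular genome within COX2, could also alter the tail and survive polishing. Nothing stated favours either, and both would become apparent on inspecting the annotated locus. None of these alternatives calls for a different first step.

The usual response is therefore the right one, with high confidence, and a Nanopore indel is the most likely cause, though still unconfirmed. Map the short reads, inspect the locus around codon 244, polish as the reads support, and rerun with the same settings.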